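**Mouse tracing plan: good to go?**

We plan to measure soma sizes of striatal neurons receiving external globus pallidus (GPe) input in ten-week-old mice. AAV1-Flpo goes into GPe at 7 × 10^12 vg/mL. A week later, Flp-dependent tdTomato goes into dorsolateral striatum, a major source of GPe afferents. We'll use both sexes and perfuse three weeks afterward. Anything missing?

**Best answer**

You're sampling one end of a loop with a label that moves both ways. Arrival then says nothing about direction, and the thicker limb needn't carry more label. You could measure GPe-projecting cells by mistake, or wrongly dismiss real recipients as backfilled.

In rats, your recipe appears to mark mostly recipients despite the enormous return projection. The cause is unknown and other labs' findings vary, so for mice it's only a possibility to test.

Add mice with anterogradely labeled, VGAT-confirmed GPe boutons, and others with FluoroGold at the same GPe site (start with 5%, for at least four days). Using mu-opioid receptor staining, compare equal neighboring areas of matrix and striosome. Rat boutons favor matrix while backfilled cells are evenly spread, but confirm that your two references differ, or the test is uninformative. Then calculate each mouse's matrix share of tdTomato cells. Accept them as putative recipients only if it moves well away from FluoroGold's, toward the boutons'.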